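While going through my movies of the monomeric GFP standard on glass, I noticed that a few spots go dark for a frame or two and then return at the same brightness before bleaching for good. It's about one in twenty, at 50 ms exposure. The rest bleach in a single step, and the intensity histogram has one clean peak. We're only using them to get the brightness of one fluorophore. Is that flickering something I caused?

Almost certainly not. GFP naturally blinks, entering short-lived dark states and returning at the same brightness. Stronger illumination can make it more frequent, but one spot in twenty at 50 ms is unremarkable. Single-step bleaching and one clean peak are just what you want from a monomeric standard.

When you calculate the brightness, leave out the dark frames and the partly dimmed frames on either side, or simply drop those few spots. Keep the laser power, TIRF angle, exposure and gain the same as for your samples, and go ahead with the calibration.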